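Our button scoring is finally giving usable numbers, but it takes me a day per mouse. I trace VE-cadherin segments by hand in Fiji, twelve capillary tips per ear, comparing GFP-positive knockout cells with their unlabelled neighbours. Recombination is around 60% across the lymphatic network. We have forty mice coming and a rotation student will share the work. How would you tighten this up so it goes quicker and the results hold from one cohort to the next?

I'd automate the tracing, but first check your baseline. At 60% recombination, many unlabelled cells share junctions with knockout cells, and the collectors are targeted too. Badly damaged collectors can disorganize buttons even in capillary cells that keep the gene, so your two groups could look alike because both are abnormal. Use tamoxifen-treated, reporter-positive Cre mice without the floxed allele as the baseline in every cohort, and score borders separately as knockout/knockout, mixed or unlabelled/unlabelled. Confirm once that GFP tracks gene loss. Before the forty arrive, check collectors in your existing ears. If their junctions are broken, pilot a lower tamoxifen dose to get sparse knockout cells with healthy collectors.

For speed, draw each border once as a line about five pixels wide, then have a Fiji macro subtract background, threshold VE-cadherin and report coverage, segment length and gap number. Project only the near vessel wall, because overlapping walls make buttons look continuous. If thresholding struggles, train an ilastik classifier. Validate either against five or six hand-scored mice, then freeze the settings.

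Subsample your existing data to see whether six or eight tips give the same mouse means as twelve. If so, score fewer, chosen by a fixed rule and at a fixed distance from the tip. Choose one primary measure now and treat the mouse as your replicate.

Code the filenames and hide GFP until the borders are drawn. Train the student on twenty shared images, split genotypes evenly between you, and double-score about 10%. Keep age, tamoxifen interval and imaging settings constant, and rescore a small reference set with each cohort to catch drift.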